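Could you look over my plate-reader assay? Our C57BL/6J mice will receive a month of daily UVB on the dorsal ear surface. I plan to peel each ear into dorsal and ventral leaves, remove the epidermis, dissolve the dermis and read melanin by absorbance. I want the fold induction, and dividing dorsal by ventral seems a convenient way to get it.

Add sham-irradiated mice, because your denominator can respond too. Repeated UVB on one side can lower the opposite side's dermal melanin while leaving the combined amount near normal, which inflates your ratio on any instrument.

Process equal-area punches from both groups together. Divide treated by sham group means for dorsal dermis, ventral dermis and their sum, giving confidence intervals. The dorsal comparison is your fold induction, and only a higher sum supports net gain. This pattern rests on one laboratory's work, so check whether your ventral leaves actually lose pigment.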